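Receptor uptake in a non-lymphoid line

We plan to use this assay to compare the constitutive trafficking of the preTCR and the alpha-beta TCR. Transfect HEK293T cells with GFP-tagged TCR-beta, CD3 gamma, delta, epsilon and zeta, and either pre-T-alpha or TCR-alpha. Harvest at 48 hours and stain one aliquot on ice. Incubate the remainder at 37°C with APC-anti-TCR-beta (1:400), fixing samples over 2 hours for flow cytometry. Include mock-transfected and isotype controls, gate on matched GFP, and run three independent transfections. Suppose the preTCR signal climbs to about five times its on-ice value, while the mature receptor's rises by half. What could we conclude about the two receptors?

I start with what the two stains measure. On ice, I see the standing surface pool. At 37°C, I also label receptors arriving later, and keep counting them after they go inside. A fivefold rise therefore suggests that several surface pools' worth of preTCR became accessible in two hours.

Could the cells' own MHC class I be driving this? HEK293T cells do express it, so contact is possible. But the proposed interaction is weak, contacts between suspended cells are limited, and it would have to drive most of the turnover to change my reading. I think that is unlikely, though only removing MHC would formally establish ligand independence.

Next I consider the staining reagent. Any azide is diluted to insignificance, and APC loss in lysosomes would shrink the preTCR rise. Bivalent antibody can encourage uptake, and warmth can improve binding, but both receptors meet the same antibody on the same beta chain. Those effects could explain some of the mature receptor's 50% rise, but hardly the whole contrast.

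Then there is harvesting. Trypsin could clip surface receptor, lowering the baseline and making replenishment look like constitutive traffic. It would need to strip most of the preTCR while sparing the mature receptor. These cells come off readily with pipetting or EDTA, so I would simply harvest without protease.

I would conclude that the preTCR surface pool turns over much faster relative to its size, consistent with continual delivery and rapid internalization, while the mature receptor is comparatively stable at the surface. This behaviour needs no lymphoid-specific machinery beyond the chains supplied. I would report background-subtracted intensities alongside the ratios, because a small starting pool can give a large fold rise without greater absolute flux. The assay alone would not give an endocytic rate constant or distinguish degradation from recycling.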